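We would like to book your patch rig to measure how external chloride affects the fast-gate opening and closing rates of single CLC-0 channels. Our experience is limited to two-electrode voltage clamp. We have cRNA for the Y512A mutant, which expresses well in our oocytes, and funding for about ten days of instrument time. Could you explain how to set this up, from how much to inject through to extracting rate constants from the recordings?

I'd use inside-out patches, varying pipette chloride, and allow three days for training and seven for recording. Outside-out patches allow paired comparisons but are harder. Y512A still closes its slow gate frequently, so use the cleaner C212S if available.

- Beforehand, inject 0.1, 1 and 5 ng per oocyte and screen by voltage clamp after two days. Start with those giving a few microamps.
- Remove the vitelline membrane and use coated, polished 5 to 10 megohm pipettes.
- Keep internal chloride at 120 mM, pH 7.4. Try 5, 30 and 120 mM outside, substituting glutamate, using an agar bridge and correcting junction potentials.
- Record five patches per concentration from −100 to −40 mV, sampling at 5 kHz and filtering to about 200 Hz.
- Idealize three-level records. Brief slow-gate closures lower the apparent opening rate, so exclude zero-current events beyond five fast closed-time constants (roughly 50 ms), refitting at each voltage and concentration. Per-pore opening and closing rates are 1/(2 × mean dwell) at the closed and fully open levels, respectively.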